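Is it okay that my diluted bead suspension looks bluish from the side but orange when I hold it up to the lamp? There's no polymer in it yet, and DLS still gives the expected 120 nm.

Yes, that's exactly how a healthy suspension of 120 nm beads should look. Particles this small scatter blue light much more strongly than red. From the side you see the scattered blue, and looking towards the lamp you see the light that is left over, which is orange. The same effect gives us blue skies and red sunsets, and the orange deepens with concentration or path length.

With DLS also giving the expected size, you can go ahead and add your polymer. Take a photo against a dark background first and keep a little polymer-free sample at the same dilution, since a shift towards milky white, visible specks or sediment is a handy sign of aggregation.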